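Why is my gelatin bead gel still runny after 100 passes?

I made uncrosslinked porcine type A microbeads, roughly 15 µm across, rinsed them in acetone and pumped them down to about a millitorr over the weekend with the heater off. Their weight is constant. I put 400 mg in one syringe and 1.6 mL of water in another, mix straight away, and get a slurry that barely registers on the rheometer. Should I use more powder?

The modulus you measure just after mixing depends on how fast the beads wet, because only hydrated surfaces stick together under shear. A millitorr vacuum slows that wetting even with the heater off. Many of your strokes probably happen before the beads can bond, and adding powder would leave that problem in place.

Drop 20 µL of water onto the dry beads. It should be gone in about a second, and several seconds suggests slow hydration. Next, let three samples sit in their water for 60 minutes before mixing, and mix three immediately. Give all six 100 cycles at one per second and 25 °C, using the same batch. Purge air consistently, as it can change stiffness about tenfold. If soaking rescues the gel, your powder is usable with that wait.

Next time, skip the pump. Leave a thin, ventilated layer for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, then check both weight and wetting before capping. The molecular reason for the vacuum effect is still unknown.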